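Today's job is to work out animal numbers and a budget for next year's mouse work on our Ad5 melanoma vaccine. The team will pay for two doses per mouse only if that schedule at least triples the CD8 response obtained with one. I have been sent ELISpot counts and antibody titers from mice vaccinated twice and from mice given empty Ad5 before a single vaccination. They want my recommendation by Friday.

My budget depends on a true single-dose baseline, which I lack. Previous Ad5 usually suppresses CD8 and antibody responses to the encoded antigen, so an apparent tripling could reflect weakened controls and buy us needless doses. I will request concurrent buffer/vaccine, empty/vaccine and vaccine/vaccine arms before committing. The threefold rule applies to the geometric mean ratio of vaccine/vaccine to buffer/vaccine, and I will base animal numbers on that contrast. Reports are inconsistent, and antibodies sometimes increase, so I will also check empty/vaccine against buffer/vaccine for each readout.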